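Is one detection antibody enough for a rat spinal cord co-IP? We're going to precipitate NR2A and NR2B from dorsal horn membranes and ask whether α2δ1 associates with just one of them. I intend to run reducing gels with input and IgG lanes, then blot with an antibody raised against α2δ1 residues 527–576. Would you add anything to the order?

Add the α2 N-terminal antibody (residues 1–15, Sigma C5105), and use it on both precipitates and their IgG controls before you report any selectivity.

Saying "just one of them" means claiming that α2δ1 is absent from the other, and the 527–576 antibody can leave a lane nearly blank when the protein is there. In mouse periaqueductal gray, it detects the NR2A-bound pool while largely missing the NR1- and NR2B-bound pools. Whether rat cord behaves that way is unknown, but the error would produce exactly the result you are looking for, so the precaution is worth taking. Neither planned control catches it. IgG reveals nonspecific pull-down, and the input only shows detection in the extract.

Look for α2 near 150 kDa. For confirmation, you can probe for δ1 with HPA008621, which gives a much smaller band after reduction. If both baits show N-terminal signal above IgG, report that α2δ1 associates with both, even if the internal antibody lights up only one.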